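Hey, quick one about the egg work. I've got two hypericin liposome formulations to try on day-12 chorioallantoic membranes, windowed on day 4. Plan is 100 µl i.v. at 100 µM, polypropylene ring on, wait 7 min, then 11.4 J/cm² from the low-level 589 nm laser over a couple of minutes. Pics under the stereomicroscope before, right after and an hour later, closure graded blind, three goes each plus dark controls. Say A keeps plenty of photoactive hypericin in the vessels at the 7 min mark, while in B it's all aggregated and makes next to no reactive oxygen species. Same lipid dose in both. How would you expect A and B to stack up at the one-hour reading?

Let's start with what reaches the vessels. We inject 10 nmol of hypericin into roughly 1 to 2 ml of blood, so we begin at several micromolar, and 589 nm sits almost on its main absorption peak. With A still photoactive at seven minutes, we should make plenty of singlet oxygen beside the endothelium, causing constriction, thrombosis and stasis.

Could we close vessels without that chemistry and make B look active too? Haemoglobin does absorb here, but 11.4 J/cm² over two minutes is only about 95 mW/cm². We'd expect warming of a few degrees at most, whereas coagulation needs tens of degrees. The injection adds roughly 5 to 10% to blood volume, which is usually tolerated, and ordinary liposomal lipid barely absorbs this light. Both are also matched between groups. Our dark controls cover injection effects, and illuminating eggs given empty liposomes would check the rest if B surprises us.

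So at one hour we expect clearly more closure with A. Capillaries and small vessels inside the illuminated ring should be shut or static, with larger ones narrowed and possibly closed. B should stay largely perfused and look much like the dark controls.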